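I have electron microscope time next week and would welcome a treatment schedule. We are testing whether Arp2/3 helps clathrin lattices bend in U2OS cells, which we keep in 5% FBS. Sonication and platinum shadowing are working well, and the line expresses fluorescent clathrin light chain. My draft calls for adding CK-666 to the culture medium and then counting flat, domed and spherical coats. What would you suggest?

Drop the serum to 0.1% both before and during treatment. At your usual 5%, a lot of branched actin outlasts CK-666, making Arp2/3 seem less important than it is.

Start with roughly 18 hours in DMEM containing 0.1% FBS. Next day, give 200 µM CK-666 in L-15 with 0.1% FBS for 4 hours at 37°C, without added CO₂. Judge its effect against sister coverslips given those same media and 0.2% DMSO, as serum withdrawal alone favors flat lattices. Include a 10% FBS reference too. Go straight into ice-cold unroofing buffer with 2 µM phalloidin, sonicate for one second and fix immediately in 2% glutaraldehyde.

At the microscope, first tally the proportion of coats adjoining branched actin in each condition. It should be low with the drug while controls keep their networks. Otherwise, a lack of effect is inconclusive. Then count shapes, expecting more and larger flat lattices, and confirm the enlargement with your fluorescent clathrin in intact cells.

Should cells detach, leave out the overnight step and try 100 µM for 4 hours in 0.1% FBS.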